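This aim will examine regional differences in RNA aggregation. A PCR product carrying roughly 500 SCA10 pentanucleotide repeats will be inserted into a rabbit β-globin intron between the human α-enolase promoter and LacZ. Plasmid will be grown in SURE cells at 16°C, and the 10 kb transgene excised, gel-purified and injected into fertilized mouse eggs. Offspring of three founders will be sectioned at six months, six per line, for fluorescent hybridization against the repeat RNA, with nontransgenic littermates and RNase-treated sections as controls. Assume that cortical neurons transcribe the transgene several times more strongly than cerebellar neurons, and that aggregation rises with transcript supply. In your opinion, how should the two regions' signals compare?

A tract of 500 pentanucleotides is about 2.5 kb of tandem repeat, which can contract in bacteria or during transmission in mice. To erase the regional comparison, however, it would have to become too short to aggregate across the lines, or shrink drastically in cortex alone. Growth in recombination-deficient SURE cells at 16°C limits deletions, gel purification of the 10 kb fragment selects against major losses, and three founders make it unlikely that one damaged insertion decides the result. Moreover, both regions of each mouse inherit the same tract, so a shorter inherited repeat would lower both signals without reversing their order.

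The comparison should therefore follow transcript supply. Cortical neurons should show clearly stronger hybridization than cerebellar neurons, with more or brighter foci and probably a greater proportion of positive cells. Absolute intensity may vary between lines with copy number and insertion site, and the difference need not match the transcription ratio exactly. Nontransgenic and RNase-treated sections should show only background in both regions.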